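Give a small mistake enough opportunities and it can manufacture a population. Ecologists surveying pikas revisit plots, listening for calls and looking for droppings. Now and then an old pellet seems fresh, or a neighbor's call seems to come from inside the boundary. If every record is believed, vacant plots appear inhabited. The hazard belongs to any census that accepts each apparent sighting.

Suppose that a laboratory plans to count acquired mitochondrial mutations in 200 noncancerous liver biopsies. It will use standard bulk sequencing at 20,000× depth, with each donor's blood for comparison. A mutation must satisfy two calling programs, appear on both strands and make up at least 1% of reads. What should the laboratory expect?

This is another census of mostly vacant sites, where occasional false sightings add up. DNA positions are the plots, and persistent misreadings are the stale pellets. Calls may therefore crowd just above 1%, exaggerating how mutated the livers are.

For liver this needs checking, since the limited evidence comes from tumors. There, equally strict filters can leave artifacts at 1–5%, marked by unexplained extra T-to-G changes. Much as ecologists anchor surveys on unmistakable sightings, the laboratory should use calls above 5% as its standard. It should compare their mix of substitutions with those at 1–2%, 2–3% and 3–5%, and report only the count above 5% unless the lower groups agree.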